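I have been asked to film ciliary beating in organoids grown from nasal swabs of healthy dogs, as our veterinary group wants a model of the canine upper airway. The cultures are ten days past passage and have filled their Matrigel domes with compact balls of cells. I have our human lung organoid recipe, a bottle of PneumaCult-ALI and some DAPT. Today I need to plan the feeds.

Those compact balls have no cavity. Cilia normally face inward in Matrigel, so the direct switch used for hollow lung organoids could leave little visible beating. I will first open lumens with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed halfway. Then I will feed complete PneumaCult-ALI plus 10 µM DAPT on alternate days and film 6–10 days later. Results in human cultures are mixed, and dogs are an extrapolation, so I will also switch some wells directly and compare the fractions that beat.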